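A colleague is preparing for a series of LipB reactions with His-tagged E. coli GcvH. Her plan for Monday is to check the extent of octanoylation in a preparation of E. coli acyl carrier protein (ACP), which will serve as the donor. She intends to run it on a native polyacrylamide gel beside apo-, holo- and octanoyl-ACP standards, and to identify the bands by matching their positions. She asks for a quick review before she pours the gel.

The plan is sound. In this system there is one place where it pays to choose an SDS gel against expectation, and that is in detecting the modification of tagged GcvH. That protein gains only 126 Da on octanoylation, yet runs visibly faster on 12% SDS-PAGE, where its two forms are more distinct than on a native gel.

Monday's sample, however, is ACP. She needs to tell apart the apo, holo and octanoyl forms of the carrier itself, and native PAGE is the better method for that. The behavior of GcvH gives her no reason to change gels or to assume anything about the order of the ACP bands. Her three standards will show where each form belongs.

She should pour the native gel as planned, keep SDS out of the samples and load the preparation next to the standards. If the main band lines up with octanoyl-ACP, she can use the preparation as donor. If much of it lines up with holo- or apo-ACP, she should take the preparation to completion before starting the LipB reactions.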